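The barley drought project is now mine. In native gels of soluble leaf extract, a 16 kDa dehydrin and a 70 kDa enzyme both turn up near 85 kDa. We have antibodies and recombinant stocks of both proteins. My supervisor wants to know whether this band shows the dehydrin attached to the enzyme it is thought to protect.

Native migration depends on shape and self-association as well as mass. Dehydrins are disordered, so a real complex might run far above 85 kDa, while dehydrin oligomers merely overlap free enzyme. I'll load serial dilutions of each protein alone and a verified, reconstituted pair next to my extract, then blot full lanes for both. If the pair runs higher and each protein reaches 85 kDa unaided, I'll favor separate species. Experience elsewhere is mixed, and this dehydrin may do neither, so those lanes and a co-immunoprecipitation must guide my answer.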